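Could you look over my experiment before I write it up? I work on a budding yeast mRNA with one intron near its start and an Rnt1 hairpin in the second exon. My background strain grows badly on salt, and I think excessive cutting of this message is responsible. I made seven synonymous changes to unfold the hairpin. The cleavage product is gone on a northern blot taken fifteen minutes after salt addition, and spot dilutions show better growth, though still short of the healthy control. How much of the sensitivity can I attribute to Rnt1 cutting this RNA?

Hold off on the estimate. Your seven changes may have created a splice acceptor that pairs with the intron's donor and feeds the RNA into spliceosome-mediated decay. The blot would still show no cleavage, but the rescue would understate what Rnt1 does.

First, read the edited region and its flanks for a new pyrimidine followed by adenine and guanine. Worry most if it follows a pyrimidine-rich tract and a plausible branch point. If you find one, choose other codons.

Second, delete a few codons in frame at the hairpin tip, and verify that the shorter protein works. This is your most valuable comparison, because it stops cleavage without those substitutions. If the two alleles disagree, find out why before quoting either.

Third, run RT-PCR from upstream of the donor to beyond both the edit and the native acceptors, and sequence any unexpected bands. A nuclear exosome mutant will help expose short-lived products. Use northern blots separately to establish that each allele escapes cutting.

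Fourth, disable the donor alone and in the synonymous allele, and grow all the strains together. Added splicing is implicated if the substitution rescues less than the deletion, the double mutant catches up with the deletion, and the donor change does little by itself. Include a deletion-plus-donor strain if you can, since losing the donor also removes normal splicing and may change nuclear retention.

Fifth, take your estimate from the allele with no new junctions. If the substitution has none and matches the deletion, use either.

Finally, vary salt concentration and sampling time, following full-length RNA and the intermediates of both routes. Splicing-mediated decay can pause after salt shock and resume within an hour, so fifteen minutes could miss it. Cleavage may dominate in moderate salt, while growth in severe salt may require blocking both routes.

The evidence for this artifact comes from one gene, with the extra decay inferred genetically, so there is no correction factor. Measure growth rates if you want a number.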